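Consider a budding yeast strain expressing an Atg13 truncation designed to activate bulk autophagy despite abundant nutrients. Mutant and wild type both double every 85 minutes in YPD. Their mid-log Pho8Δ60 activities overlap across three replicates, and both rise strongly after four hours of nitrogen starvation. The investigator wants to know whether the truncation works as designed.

Autophagic flux F creates active enzyme A, while growth with doubling time T dilutes it:

dA/dt = F − (ln 2 / T)A.

Readings therefore settle at background + FT/ln 2. Here, strains sharing T differ by just two hours of their flux difference, which background can obscure. Starvation largely removes the dilution term, so that control overstates sensitivity.

To reduce dilution while leaving TORC1 active, arrest both strains with 200 mM hydroxyurea and compare protein-normalized activities at zero, four and eight hours. A rising mutant beside unchanged wild type indicates induction, although continued mass gain prevents measuring absolute flux.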